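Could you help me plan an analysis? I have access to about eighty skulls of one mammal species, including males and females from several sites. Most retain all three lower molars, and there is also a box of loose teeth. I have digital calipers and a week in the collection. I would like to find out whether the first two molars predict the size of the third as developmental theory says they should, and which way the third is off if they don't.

Run the whole analysis on both crown length and crown area, using identical specimens, and report a direction for each. The same third molars can lie above the inhibitory cascade prediction, M3 = 2M2 − M1, on one measure and below it on the other, because width need not track length along the row. Neither is the accepted better choice. The evidence for reversal comes from a single species, so treat it as something to check.

1. Spend your week collecting replicated maximum mesiodistal lengths and buccolingual widths. Their product estimates area. For irregular crowns, add outline area while retaining length, as outlines have not been tested as a remedy.

2. Compare sexes and sites before combining them. A coefficient of variation over roughly 15% in a size ratio hints at mixed samples, although this guide fails where third molars are sometimes absent.

3. For each measure, work out D = (M3 − 2M2 + M1)/M1 per skull, and resample skulls for a 95% interval around the mean. Positive D means that the tooth exceeds its prediction.

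4. For each measure, regress M3/M1 on M2/M1 by reduced major axis. The model expects a slope of 2 and an intercept of −1.

5. Check that individuals actually vary along that line. Using your replicates to allow for measurement error, test Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) = 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) = 2Var(M2) − Cov(M1,M2). You need at least 40–50 complete rows. Leave out the loose teeth, since composite rows usually inflate variance. Four or five per position may approximate mean ratios, though that figure also rests on one species.

6. Put the two intervals for D next to each other. If both are above zero, or both below, you can simply call the tooth larger or smaller. In any other case, give both findings by name, and look for shape differences in the width ratios before offering a developmental explanation.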